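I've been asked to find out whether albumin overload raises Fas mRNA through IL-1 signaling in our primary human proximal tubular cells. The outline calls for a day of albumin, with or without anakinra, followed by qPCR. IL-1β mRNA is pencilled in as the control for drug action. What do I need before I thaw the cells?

I must first see anakinra stop IL-1β from inducing Fas. The pencilled control can fall tenfold in these cells while Fas hardly moves.

I'll read Fas in vehicle, drug, cytokine, and cytokine-plus-drug wells, with IL-1β high enough to saturate Fas and cover the albumin cultures' exposure. Near baseline means I keep the dose. Otherwise I'll map Fas against diluted cytokine and retry with more anakinra, staying nontoxic and not counting on success. Until that works, I'll log any negative albumin result as unresolved.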